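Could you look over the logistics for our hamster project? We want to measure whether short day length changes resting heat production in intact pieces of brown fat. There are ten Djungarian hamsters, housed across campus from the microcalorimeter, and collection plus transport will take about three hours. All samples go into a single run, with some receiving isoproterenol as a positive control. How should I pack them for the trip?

Plan on a carrier held at 37 °C, but run a pilot first. This advice rests on limited mouse evidence and needs validating in hamsters.

Mouse brown fat keeps roughly its fresh basal output for six hours in warm nutrient medium. Packing it on ice can halve that output despite rewarming, even with BIOPS preservation buffer. Stimulated output survives, so your positive control could pass while your resting values were badly wrong. Room temperature is an untested compromise.

1. Fill the tubes with prewarmed high-glucose DMEM containing HEPES, stabilized glutamine and 1% bovine serum albumin, and submerge each piece as you cut it.
2. For the pilot, load tissue that has had the full wait alongside comparable tissue harvested near the instrument just before loading.
3. Weigh the pieces, equalize the total fill volumes and equilibrate for about 45 minutes.
4. Divide held by fresh basal heat per gram, after blank subtraction, and calculate a confidence interval.

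Proceed if that interval excludes losses that would affect your conclusion, and interleave the day-length groups during collection.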